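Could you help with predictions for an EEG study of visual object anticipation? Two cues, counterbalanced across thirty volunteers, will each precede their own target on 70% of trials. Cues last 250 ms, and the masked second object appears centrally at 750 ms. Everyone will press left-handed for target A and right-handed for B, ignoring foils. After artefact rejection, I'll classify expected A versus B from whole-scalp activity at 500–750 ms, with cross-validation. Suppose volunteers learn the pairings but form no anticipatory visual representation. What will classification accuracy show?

A whole-scalp classifier uses any reliable difference between two sets of trials, whatever its source. Here, expecting A also means expecting a left-hand press, and expecting B means expecting a right-hand press. Volunteers who learn a 70% pairing can prepare that hand, producing lateralised slow potentials and reduced mu and beta power over the opposite motor cortex just before the target, within your 500–750 ms window.

General readiness should be similar for both cues, but hand preparation differs systematically. Counterbalancing cues leaves the link between target and hand intact, and cross-validation will reward it. Lingering responses to the physically different cues could also contribute within each volunteer.

Accuracy will therefore probably be above 50% even with no anticipatory visual representation, so it could not demonstrate one. Dropping central electrodes is insufficient because signals spread across the scalp. Instead, reveal a randomised response mapping only after the target. Then train the classifier on separate, uncued presentations of A and B without hand-specific responses, and test it on the anticipation window.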